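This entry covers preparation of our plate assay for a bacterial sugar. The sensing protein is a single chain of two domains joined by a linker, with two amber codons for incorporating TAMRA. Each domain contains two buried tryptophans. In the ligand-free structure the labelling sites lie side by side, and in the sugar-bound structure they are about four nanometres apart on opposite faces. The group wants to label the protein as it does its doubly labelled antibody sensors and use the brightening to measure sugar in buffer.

Use both labelling sites as planned. A second dye causes trouble when the dyes can stay in contact with or without ligand, as may happen with a mid-linker dye in a ligand-bridged domain pair. Such sensors are best started with one N-terminal dye followed by the tryptophan-richer domain. In this protein, binding pulls the sites well apart, so the quenching between the dyes is what the sugar releases. The tryptophans are buried and evenly distributed, and give no reason to reorder the domains.

1. Express the protein with TAMRA at both amber codons. Allow extra reaction volume, because double suppression lowers full-length yield.
2. Purify through a C-terminal tag and inspect a fluorescent gel. This removes chains that stopped at either codon and checks for free dye, both of which would add background.
3. Read a fixed sensor concentration with solvent alone (F0) and with saturating sugar (Fsat), subtracting buffer blanks. Wait for steady readings, so that Fsat/F0 reflects the full response.
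4. Read the same concentration in 7 M guanidine hydrochloride with 100 mM DTT (Fden). Fden/F0 estimates the ceiling on brightening, and (Fsat − F0)/(Fden − F0) estimates the fraction of quenching released. Record both to track batch quality, but report Fsat/F0 as the response, since release is seldom complete.
5. Titrate the sugar and fit a four-parameter logistic curve. A plateau supports saturable binding, and the fit defines the working range.
6. Dilute unknowns into the steep part of the curve and run standards on the same plate. Readings near either plateau give imprecise concentrations, and shared plates limit the effect of instrument drift.
7. Interpolate each unknown and multiply by its dilution factor. Include a sample spiked with a known amount of sugar, because poor recovery reveals interference from other components.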